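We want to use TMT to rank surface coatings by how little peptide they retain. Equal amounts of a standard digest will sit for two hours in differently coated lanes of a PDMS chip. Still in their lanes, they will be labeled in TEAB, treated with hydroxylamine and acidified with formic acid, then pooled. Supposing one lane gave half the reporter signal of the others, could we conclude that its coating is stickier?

**Best answer:** You would be crediting all missing material to adsorption, while also running a tube workup inside the object under test. A workup imported from another kind of vessel can disturb the new one, and any losses it causes get counted as the property you meant to measure.

Your particular workup has that risk. PDMS exposed to hydroxylamine and then formic acid can turn dark and fill with bubbles. Decomposition of the quencher in acid has been suggested, but not demonstrated. A bubble that pushed out sample or stalled a lane would lower its signal, and you could reject a perfectly good coating. Whether that could account for half is unknown, so the result would be ambiguous.

Remove the ambiguity by stopping the labeling with Tris, which avoids this bubbling and darkening with TEAB still present. Bring each lane to 50 mM using 200 mM Tris at pH 8, shake for an hour, then double the volume with 10% formic acid. Try each coating without peptide first, and check that its lane looks the same after acidification as after labeling.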